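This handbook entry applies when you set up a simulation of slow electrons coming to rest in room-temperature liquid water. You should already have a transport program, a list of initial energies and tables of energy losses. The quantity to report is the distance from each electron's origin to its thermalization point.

1. Choose elastic mean free paths from liquid-microjet and ab initio work. Ice values, even rightly handled as isotropic momentum transfer, let electrons stray too far, chiefly below 20 eV. Rescaling cannot cure the whole range.
2. Calculate σ_el = 1/(nλ_el), with n = 33.4 nm⁻³, to obtain per-molecule cross sections.
3. Draw θ from the inverted cumulative of the matching (dσ/dΩ)sin θ, with uniform azimuth, because scattering favors forward directions. Without angular data, deflect isotropically using liquid momentum-transfer values.
4. Compare σ_el(1 − ⟨cos θ⟩) with the liquid momentum-transfer cross section to catch mismatched tables.
5. Benchmark against photoinjection below 2.5 eV, radiolysis at 8–14 eV (about 7–8 nm root-mean-square), and approximate continuous-slowing-down ranges above a few hundred eV. One match can be accidental, and labs have had mixed success, so run all three yourself.
6. Flag transport below 0.1–0.2 eV, where classical trajectories are doubtful. Do not assume this procedure covers ice, vapor or hot water, where it is not established.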